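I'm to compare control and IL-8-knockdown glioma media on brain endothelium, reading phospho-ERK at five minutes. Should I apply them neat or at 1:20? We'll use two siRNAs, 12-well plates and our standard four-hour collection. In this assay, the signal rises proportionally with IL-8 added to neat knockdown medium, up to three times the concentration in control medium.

Using them neat means judging a partial loss at my highest dose. That goes wrong when the output has already levelled off, so that what survives the loss still gives a full signal. Potent glioblastoma medium can disguise an IL-8 knockdown, probably for that reason, with other secreted factors adding to the cover.

But this requires a plateau at the concentrations being compared. Mine both lie on a rising line, which continues well past the control level. That holds in neat knockdown medium, so the other secreted factors are already accounted for. Taking IL-8 away must move the signal down that line.

A twentyfold dilution would only push both samples towards baseline. I'll apply the media neat and lyse at five minutes as usual.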